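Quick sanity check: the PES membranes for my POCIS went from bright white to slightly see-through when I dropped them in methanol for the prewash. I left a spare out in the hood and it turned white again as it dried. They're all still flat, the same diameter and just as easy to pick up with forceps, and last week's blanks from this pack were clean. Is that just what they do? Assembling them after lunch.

Yes, that's normal. Dry PES looks white because its air-filled pores scatter light. Methanol fills the pores and reduces the scattering, so the membrane turns translucent until it dries, just as your spare did. With no change in size or strength, and clean blanks from the pack, you can go ahead after lunch.

- Finish your usual wash and let the membranes dry on solvent-rinsed foil, loosely covered, since sorbent is easier to position on a dry surface.
- Keep the powder off the rim and tighten the bolts evenly so that it can't leak out.
- Assemble your blanks in the same session so that they reflect the same handling.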